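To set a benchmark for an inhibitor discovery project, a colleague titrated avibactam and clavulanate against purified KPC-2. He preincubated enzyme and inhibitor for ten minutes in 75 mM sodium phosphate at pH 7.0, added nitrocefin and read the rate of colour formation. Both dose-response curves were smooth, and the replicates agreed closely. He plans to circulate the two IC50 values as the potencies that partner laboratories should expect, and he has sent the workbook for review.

The usual approach is to run β-lactamase assays in concentrated phosphate and trust a clean curve, but with KPC-2 that buffer is itself an inhibitor. Phosphate competes for the active site with a Ki near 7 mM. At 75 mM, expect both drugs to look several times weaker than they would in dilute buffer. Replicates share the bias, so their agreement offers no protection.

He should repeat the work as follows.

1. Make 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA. A 500 mL batch takes 1.19 g HEPES free acid, 4.38 g NaCl and 50 mg BSA, brought to pH 7.0 with NaOH at the assay temperature. Stronger HEPES can raise Km too.
2. Dilute or exchange the stocks so that they contribute less than about 0.5 mM phosphate.
3. Check for buffer interference with several concentrations between 10 and 100 mM at one pH, using separate series for phosphate and HEPES. Equalize ionic strength with NaCl so that salt effects are not mistaken for binding. Use I = ½Σcz², summing concentration times squared charge over all ions, counterions included.
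4. Record replicated nitrocefin saturation curves in each solution and fit each series globally to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), with [B] as buffer concentration. Test this against mixed inhibition with an extra-sum-of-squares F-test.
5. Examine the individual fits for the mark of competition, which is a rising Km with unchanged kcat. Confirm that the working buffer is well below its Ki.
6. Redo both titrations in the dilute HEPES, with a fixed nitrocefin concentration and preincubation time, extending the range to lower doses.

A calculated correction would be unreliable, because the size of the shift depends on assay conditions. He should circulate the new values with the complete protocol and label the old ones as apparent IC50 values in 75 mM phosphate.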